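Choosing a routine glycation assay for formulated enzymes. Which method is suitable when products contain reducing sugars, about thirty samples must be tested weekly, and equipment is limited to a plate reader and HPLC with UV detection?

The best routine choice is the nitroblue tetrazolium (NBT) fructosamine assay in a microplate, after thorough sugar removal. Thirty samples fit into a day, and the native glycans on many enzymes do not react. It measures early glycation products, provided enough protein is available.

1. Remove sugars and other reducing excipients with two passes through desalting spin columns, diluting syrups first. Centrifugal ultrafiltration is better for dilute products because it also concentrates them.

2. Measure the recovered protein and adjust samples to a common concentration, ideally 5 to 10 mg/mL.

3. As a starting point, mix 20 µL of sample with 180 µL of 0.25 mM NBT in 0.1 M carbonate buffer, pH 10.3, at 37 °C, in duplicate.

4. Measure the absorbance increase at 530 nm between 10 and 15 minutes, extending the interval for weak signals. The delay lets fast-reacting interferents finish.

5. Calibrate with a fructosamine standard and report nmol equivalents per mg of protein. Keep to one calibrator, because color yields differ.

6. Include unformulated enzyme, a deliberately glycated control stored in frozen aliquots, and enzyme freshly mixed with formulation and then desalted. The last should match the unformulated enzyme, demonstrating that cleanup works.

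Before committing, check dilution linearity for each enzyme and confirm that fresh and aged lots are clearly distinguishable. Watch for turbidity at the alkaline assay pH.

Boronate affinity HPLC at 280 nm is better when protein is scarce or the result must be a percentage of molecules modified. Typical conditions are binding at pH 8.2 to 8.6 and elution with about 400 mM sorbitol. It also requires sugar removal, and native glycans can bind, so each enzyme needs its own development. For acidic enzymes, start with 100 mM ammonium acetate and check background with unformulated enzyme, since more salt or magnesium may increase nonspecific binding.

Furosine by HPLC at 280 nm is the fallback for colored or insoluble products, at the cost of overnight acid hydrolysis. If the main sugar is fructose, all three methods can under-report, and loss of free amines by OPA is a useful, though less sensitive, check. Run activity alongside, since glycation does not necessarily impair the enzyme.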